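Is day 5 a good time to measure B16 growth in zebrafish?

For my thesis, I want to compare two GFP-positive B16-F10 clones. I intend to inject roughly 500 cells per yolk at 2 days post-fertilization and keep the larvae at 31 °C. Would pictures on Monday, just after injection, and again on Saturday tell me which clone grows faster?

Those two pictures would straddle a reversal. Expect B16-F10 to gain around two-thirds by Thursday, drop steeply by Friday and go on declining. A clone that looks smaller on Saturday could have grown faster but persisted less well.

Take pictures every day, Monday through Sunday. For each larva, multiply tumor area by mean GFP intensity, convert to cell number with a calibration and divide by Monday's value. Where the curve has a peak, compare clones on peak/initial for growth and, separately, final/peak for persistence. Where it has none, the ordinary final/initial ratio is correct.

Not every lab gets the same pattern, so do a small run first with both clones in yolk and in the perivitelline space, all at 31 °C. Let the daily images show whether there is a peak, and change sites if growth occurs only outside the yolk.

If you need the yolk grafts to last into the weekend, dexamethasone stops the steep drop. Add it at a dose your larvae tolerate, and keep a vehicle group for each clone.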